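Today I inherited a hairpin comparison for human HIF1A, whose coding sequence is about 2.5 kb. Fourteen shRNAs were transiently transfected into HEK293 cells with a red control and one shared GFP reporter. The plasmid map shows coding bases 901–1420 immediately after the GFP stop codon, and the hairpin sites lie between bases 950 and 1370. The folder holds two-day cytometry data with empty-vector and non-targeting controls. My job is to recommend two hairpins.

These numbers arise when hairpins trigger cutting of the GFP message and the cells grow dimmer. That readout can undersell a hairpin when the message carries a long insert, around 1.5–3 kb, and sites distant from the GFP junction tend to suffer most. In that case I would make separate 400–650 bp reporters and match each hairpin to one.

What matters is how much sequence was cloned. Bases 901–1420 amount to 520 bp, and every site is inside with about fifty bases or more to spare. The rest of HIF1A is not in the plasmid. One shared reporter is appropriate, and I can analyse the files as they stand.

For each colour I'll multiply the percentage of positive cells by their geometric mean fluorescence. Calling those indices G and R, and the empty-vector ones G₀ and R₀, I get knockdown from 100 × [1 − (G/G₀)/(R/R₀)]. After checking the non-targeting control, I'll recommend the best two, ideally above 75% with red near baseline, for routine confirmation on the endogenous message.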